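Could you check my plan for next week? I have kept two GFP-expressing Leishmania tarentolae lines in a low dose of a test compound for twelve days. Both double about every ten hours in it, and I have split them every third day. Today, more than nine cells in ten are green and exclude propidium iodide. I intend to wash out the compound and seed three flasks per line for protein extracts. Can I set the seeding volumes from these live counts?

Yes, you can. Live counts mislead when a drug leaves cells arrested, because such cells can keep their membranes and GFP yet never divide again. In that case you would first have to measure what fraction of cultures regrow. Your lines have been doubling through repeated splits in the compound, so their ability to divide is already demonstrated. Wash them, divide the number of cells you want per flask by the live count per millilitre, and seed that volume. Three flasks per line is reasonable, and you can harvest at your usual density.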